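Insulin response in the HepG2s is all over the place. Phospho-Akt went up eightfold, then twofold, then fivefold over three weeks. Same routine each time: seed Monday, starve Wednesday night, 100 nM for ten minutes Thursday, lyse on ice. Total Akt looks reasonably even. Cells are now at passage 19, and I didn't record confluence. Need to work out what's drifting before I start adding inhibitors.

My best bet is cell density, which shifts both basal phospho-Akt and insulin response in HepG2s. First look at your existing blots, though, because a faint basal band can turn eightfold into twofold with little real change. Rerun leftover lysates from all three weeks on one gel and compare basal and stimulated phospho/total Akt separately.

- If the spread disappears, it was blotting or quantification. Stay in the linear range and include a pooled stimulated lysate on every gel.
- If basal varies, suspect density or leftover serum. Break up clumps, seed by count for 70 to 80% confluence on Thursday, wash twice and starve for a fixed 16 hours.
- If the stimulated signal varies, suspect density again, then insulin or lysis. Dilute a fresh insulin aliquot in medium with 0.1% BSA to limit adsorption, stagger additions and add phosphatase inhibitors fresh.

Passage is less likely, since the response fell and recovered. Next week, seed 0.3, 0.6 and 1 million cells per well in six-well plates, with and without insulin, and photograph them before lysis. If it still wanders at fixed density, thaw an earlier vial and try a 4 hour starve.

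Start inhibitors once two or three runs agree, and express their effects as a percentage of that day's insulin-only signal, which avoids dividing by a noisy basal.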